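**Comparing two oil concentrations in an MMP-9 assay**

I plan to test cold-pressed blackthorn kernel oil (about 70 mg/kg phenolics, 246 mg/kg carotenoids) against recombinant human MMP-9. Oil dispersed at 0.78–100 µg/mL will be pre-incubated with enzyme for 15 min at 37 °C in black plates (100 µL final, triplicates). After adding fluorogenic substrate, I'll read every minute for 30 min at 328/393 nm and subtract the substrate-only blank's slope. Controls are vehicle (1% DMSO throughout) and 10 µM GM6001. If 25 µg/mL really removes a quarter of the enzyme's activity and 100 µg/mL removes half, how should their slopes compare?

If this comparison misled you despite good controls, the likeliest cause would be the oil changing the fluorescence readout. Your vehicle, GM6001 and substrate-only wells contain no oil, so none would reveal it absorbing or scattering light at 328 or 393 nm. That would lower the slope most at the top dose and look like extra inhibition.

The amounts make absorption very unlikely to matter. At 100 µg/mL oil, you have about 25 ng/mL carotenoids, roughly 45 nM, and 7 ng/mL phenolics. Even at their visible absorption maximum, the carotenoids would give an absorbance of only roughly 0.002 over a 3 mm path, and less at your wavelengths. The phenolics add less still. Losing a tenth of the signal takes a combined excitation and emission absorbance near 0.09, dozens of times higher.

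Droplets are harder to calculate, but your top dose is only 0.01% oil. Any haze in such a shallow well mostly redirects light, so I would expect a small effect, whereas mimicking the difference between your doses would take an extra one-third loss of signal. Steady background from the oil shifts the intercept and leaves the slope alone. Reading pre-cleaved substrate with and without oil would measure any loss if the wells look cloudy.

You should therefore see blank-corrected initial slopes of about 75% of vehicle at 25 µg/mL and 50% at 100 µg/mL. The 25 µg/mL slope should be about 1.5 times the 100 µg/mL slope. For example, if vehicle gives 100 fluorescence units per minute, expect about 75 and 50, with GM6001 near zero.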